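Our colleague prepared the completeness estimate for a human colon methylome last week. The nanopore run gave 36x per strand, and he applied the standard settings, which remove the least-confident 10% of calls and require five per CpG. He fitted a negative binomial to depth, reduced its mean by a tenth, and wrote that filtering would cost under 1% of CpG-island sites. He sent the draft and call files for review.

The estimate should be redone, because the true island loss could be near 10%. His model spreads discarded calls randomly, but they accumulate at specific CpGs, which can be emptied while overall depth looks healthy. Those CpGs seem predominantly unmethylated, so his methylation averages may also be inflated.

Evidence for the size of this effect is limited, and his files can answer directly. Holding the genome-wide threshold constant, he should identify sites that had five calls until filtering took them below it. He should report their percentage within islands, promoters and GC bins, apart from sites already lacking five.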